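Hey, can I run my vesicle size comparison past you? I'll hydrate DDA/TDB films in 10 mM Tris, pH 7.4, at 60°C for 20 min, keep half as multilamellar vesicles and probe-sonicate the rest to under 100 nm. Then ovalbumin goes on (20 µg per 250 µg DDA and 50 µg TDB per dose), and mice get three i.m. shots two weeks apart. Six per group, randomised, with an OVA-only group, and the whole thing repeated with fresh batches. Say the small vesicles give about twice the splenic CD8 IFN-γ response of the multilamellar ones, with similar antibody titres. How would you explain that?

The tempting explanation is that vesicles under 100 nm drain to lymph nodes or are cross-presented more efficiently. That requires them to stay small, yet the stated size applies before ovalbumin is added.

At pH 7.4, ovalbumin is negatively charged and adsorbs strongly to cationic DDA, with little screening from 10 mM Tris. As a rough estimate, this dose supplies tens to a hundred protein molecules per small vesicle, covering about a tenth of its surface. That cannot neutralise the lipid overall, but such patchy coverage favours bridging between vesicles. Even modest clustering would invalidate the nominal size, and growth to several hundred nanometres or more is likely. Salt and proteins in muscle will promote further aggregation and depot formation. Fresh batches would reproduce all of this.

Sonication also changes more than diameter. It reduces lamellarity and exposes previously buried DDA and TDB, plausibly increasing accessible surface severalfold. That could alter antigen binding, uptake and innate stimulation enough to produce a twofold difference. Similar antibody titres do not separate these possibilities, since titres may plateau after three doses.

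The result would therefore show that the sonicated formulation primes CD8 cells better, but the active material is probably ovalbumin-bridged aggregates, with greater accessible lipid surface a plausible cause. It should not be attributed to sub-100 nm particles. Measure size distribution, zeta potential and unbound ovalbumin after loading, at injection concentration and timing, and again in serum-containing saline. A true size comparison needs formulations shown to retain their sizes once loaded.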